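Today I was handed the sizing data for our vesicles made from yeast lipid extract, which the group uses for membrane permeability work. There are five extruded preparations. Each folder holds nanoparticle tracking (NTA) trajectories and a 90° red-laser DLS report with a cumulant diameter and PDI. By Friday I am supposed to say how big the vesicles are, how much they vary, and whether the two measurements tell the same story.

A thin shell's scattering does not rise steadily with diameter. Its weight, d⁴[sin(qd/2)/(qd/2)]² for scattering vector q, crests near 225 nm here and disappears near 350 nm. That probably explains why converting phosphatidylcholine NTA data leaves the relative variance roughly 40% below PDI without fixing the means. I could make broad samples look uniform that way, so I will start with number weighting.

I need an iterative maximum-likelihood distribution, begun flat and stopped when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Then I take pᵢ = Nᵢ/ΣNᵢ, set m = Σpᵢdᵢ against the cumulant diameter, and set RV = Σpᵢ(dᵢ − m)²/m² against PDI.

I would expect widths within about 0.05 and an NTA mean up to a fifth lower. Anything much worse sends me to bead standards and an aggregate search.

Those expectations are untested for yeast lipids, so I will compare both weightings with DLS across all five preparations before committing. My summary will label the weightings and consider RV and PDI together.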